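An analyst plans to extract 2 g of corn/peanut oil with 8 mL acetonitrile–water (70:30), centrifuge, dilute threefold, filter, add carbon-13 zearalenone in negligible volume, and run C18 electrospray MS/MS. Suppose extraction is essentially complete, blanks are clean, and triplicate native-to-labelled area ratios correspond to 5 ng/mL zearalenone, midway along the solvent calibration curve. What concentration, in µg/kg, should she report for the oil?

She should report 60 µg/kg. The injected solution contains 5 ng/mL, so the extract contained 15 ng/mL before the threefold dilution. The 8 mL of extract therefore held 120 ng, and dividing by 2 g of oil gives 60 ng/g, or 60 µg/kg.

Oil components in an unpurified extract can suppress or enhance electrospray ionisation. However, carbon-13 zearalenone co-elutes with the native compound and is affected to the same degree, so the effect cancels in the area ratio and the solvent calibration remains valid. Adding the label after extraction means it cannot correct extraction losses, but extraction is essentially complete, so no recovery correction is needed.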